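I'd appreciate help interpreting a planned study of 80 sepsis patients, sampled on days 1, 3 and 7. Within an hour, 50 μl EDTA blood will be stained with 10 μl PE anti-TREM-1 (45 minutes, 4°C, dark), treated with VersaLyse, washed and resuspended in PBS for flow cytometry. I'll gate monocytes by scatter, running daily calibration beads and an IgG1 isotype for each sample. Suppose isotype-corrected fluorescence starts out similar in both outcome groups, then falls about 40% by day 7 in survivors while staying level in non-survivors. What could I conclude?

Scatter gating was worked out on healthy blood, where monocytes sit apart from small lymphocytes and highly granular neutrophils. Septic blood often loses that separation because immature and degranulated neutrophils drift into the monocyte region. Your gate could therefore change composition as patients recover, which neither beads nor an isotype would reveal.

Could that produce your pattern? Immature granulocytes generally carry little TREM-1, so their disappearance in survivors should raise the average, while their persistence in non-survivors should hold it down. That is the opposite of your result. A 40% fall by dilution would require roughly 40% of the survivors' gate to be replaced by nearly negative cells, far more than recovering lymphocytes are likely to contribute. Losing mature neutrophils from the gate would explain it only if they had been both numerous and much brighter than the monocytes. Contamination could alter the size of the fall, but is unlikely to create it. Adding CD14 would make the cell assignment firmer.

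The other issue is that day 7 includes only patients still alive and available for sampling. Comparing them with everyone sampled on day 1 could create a trend without anyone's expression changing. Using changes within patients resolves that, although the finding will not apply to those who died early.

You could conclude that surface TREM-1 on scatter-gated monocytes declines in patients who recover and persists in those who later die, while day 1 levels do not distinguish the groups. A real decline on monocytes, accompanying resolving inflammation, is the likeliest reading. It would not show that TREM-1 drives mortality, that it predicts outcome independently of severity, or whether the decline reflects reduced synthesis, shedding or replacement of circulating monocytes.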